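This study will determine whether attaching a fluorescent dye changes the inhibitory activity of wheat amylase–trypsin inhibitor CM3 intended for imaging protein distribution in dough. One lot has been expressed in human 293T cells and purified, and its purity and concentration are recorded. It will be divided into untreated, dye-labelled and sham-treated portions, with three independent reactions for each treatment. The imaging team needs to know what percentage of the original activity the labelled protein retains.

The primary endpoint will be α-glucosidase inhibition, the best-supported functional readout for CM3 from human cells. Amylase and trypsin are unsuitable defaults because this protein may inhibit neither before any dye is attached. The same limitation applies to 0.19, CM1 and CM3 produced in Pichia. Two flat curves could then be misread as showing either that labelling is harmless or that the lot is ruined.

Since the chosen endpoint rests on little evidence, labelling will wait for a qualification run. Untreated CM3 must inhibit dose-dependently, acarbose must inhibit, and a mock purification must not. This run will also fix the dilution range. If CM3 has no effect, another α-glucosidase source will be tried. If no source qualifies, retained activity will be reported as not measurable.

All portions will be exchanged into assay buffer to remove free dye, Tris, imidazole, glycerol and sugars. Protein concentrations will be remeasured with correction for dye absorbance.

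The starting conditions will use yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8, adjusted to keep progress curves linear. Each well will receive 50 µL of enzyme and 50 µL of diluted sample. After 10–15 minutes at 37 °C, 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside will start a 20-minute read at 405 nm. Substrate will be reduced if it substantially exceeds Km, to avoid concealing competitive inhibition.

No-enzyme slopes will be subtracted before computing I = 1 − (sample rate / matched buffer rate). Percent retention will be 100 × IC50(untreated) / IC50(labelled). Should the curves stop short of 50% inhibition, it will be 100 × I(labelled) / I(untreated) at a shared dose where the response is roughly proportional. Sham portions will be analysed identically to reveal handling losses.

Structure will be assessed separately by circular dichroism. Conclusions will cover only this preparation and enzyme source, and will not extend to IgE binding or innate immune activity.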